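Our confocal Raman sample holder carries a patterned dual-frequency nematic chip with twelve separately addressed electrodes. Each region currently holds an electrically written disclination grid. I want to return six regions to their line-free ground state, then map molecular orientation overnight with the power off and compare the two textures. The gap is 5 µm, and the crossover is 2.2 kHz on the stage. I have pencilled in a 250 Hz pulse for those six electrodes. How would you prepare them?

Your comparison could end up using partly regrown grids as its line-free references, since a 250 Hz pulse can align the bulk without destroying the network.

Give those electrodes about 8 Vrms while lowering the frequency from 6 kHz to 900 Hz over tens of seconds. Passing the crossover excites director fluctuations that unsettle the lines. Maintain 900 Hz until those regions are mostly vertical and without lines, then power down. Failure rates are unknown, so examine each relaxed region without polarizers before mapping. Wherever grid persists, repeat more slowly or with slightly more voltage.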